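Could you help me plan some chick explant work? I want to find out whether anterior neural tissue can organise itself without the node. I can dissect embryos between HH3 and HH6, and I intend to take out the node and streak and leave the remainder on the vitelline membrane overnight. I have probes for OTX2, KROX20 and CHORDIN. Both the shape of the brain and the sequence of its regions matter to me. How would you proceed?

Your priority is to close the wound and keep it closed. If the slot stays open and the explant can spread, the two neural halves roll up independently, run into each other and push backwards into the opening. You will often see OTX2 behind KROX20, which looks like a polarity defect but is mechanical.

1. Start with HH4 to HH6 embryos in filter-paper (EC) culture. Younger explants may not express KROX20, and nearly half of those cut at HH2-3 end up containing node tissue.
2. Begin your incision just in front of the node and any axial mesendoderm. Follow both sides of the streak past the prospective neural plate, then angle outwards and backwards through the area opaca.
3. Take away the excised tissue, and remove yolk and saline from the explant and nearby membrane.
4. **Slide the sides together with an eyelash knife until they meet at the midline.**
5. **Fence the entire explant closely with small burns in the membrane,** using a soldering iron at about 250°C. The extraembryonic tissue will expand into any room you leave.
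6. Make sure the edges still meet, note the orientation and culture for about 24 hours.
7. Use all three probes on every explant, treating CHORDIN-positive specimens as a separate group.

Run tightly fenced intact embryos, which should develop normal pattern, and stage-matched explants with the node left in.

You should get a healed midline with OTX2 in front. The support is limited to example movies and stains of closure and confinement combined, so keep both. Try a few burn distances first to find one that holds without scorching, and film cultures if reversals appear.

Correct order without CHORDIN means coarse patterning no longer needs the node after your cut, but leaves earlier signalling untested. Even healed explants will lack ventral markers without axial mesendoderm.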